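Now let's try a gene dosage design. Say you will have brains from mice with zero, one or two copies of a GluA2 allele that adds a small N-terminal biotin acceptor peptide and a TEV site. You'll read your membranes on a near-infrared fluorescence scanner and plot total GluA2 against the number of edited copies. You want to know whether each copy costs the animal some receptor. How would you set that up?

Cut the tag off with TEV first, and draw your plot from the cleaved samples. Split every lysate, from all three genotypes, into enzyme and vehicle tubes. Keep SDS, heat and iodoacetamide away until digestion is over, then run everything together with an antibody to the part of GluA2 that stays behind.

Why bother? We know that in knock-in mouse brain this tagged receptor gives a dim, smeared doublet, and that cleavage brings back one band at the wild-type level. Just how the tag does that is still unsettled. Now think about your design. More edited copies means a larger share of tagged receptor, so you could get a convincing downward slope with no protein missing at all. I'm extrapolating to heterozygotes and to your scanner, so expect it and let the vehicle lanes test it. A wide linear range won't guarantee that two forms of a protein are detected equally.

Make sure the digest leaves one normal-sized band, no anti-tag signal and an untouched wild type. Then fit the cleaved values, and if a slope survives, follow it up with immunostaining.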